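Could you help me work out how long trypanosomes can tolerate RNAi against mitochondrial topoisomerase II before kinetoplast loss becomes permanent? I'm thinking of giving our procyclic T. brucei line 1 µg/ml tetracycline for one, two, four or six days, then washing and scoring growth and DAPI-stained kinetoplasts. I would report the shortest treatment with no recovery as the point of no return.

A culture that fails to recover marks a point of no return only if its RNAi has stopped, so establish that first.

Very little inducer can suffice. In one VSG RNAi line, 300 pg/ml doxycycline gives maximal arrest, as does about 2 ng/ml tetracycline, though less reliably. After 12 hours in that doxycycline dose and a wash, a small minority of cells repopulates the culture. Take this as an opening guess for your longer pulses, with no promise of extra survivors.

Compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with your standard induction, extending upward if needed. At each pulse length, wash half of every culture. Pick the lowest dose that gives full kinetoplast loss and arrest in the unwashed halves.

Track growth, kinetoplasts and topoisomerase mRNA for three days or more after washing. Also plate tenfold dilutions beside washed, uninduced cells, since bulk regrowth can hide heavy losses.

Report clone-forming fraction against pulse length, and set your limit using only pulses for which you have confirmed that induction ended.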